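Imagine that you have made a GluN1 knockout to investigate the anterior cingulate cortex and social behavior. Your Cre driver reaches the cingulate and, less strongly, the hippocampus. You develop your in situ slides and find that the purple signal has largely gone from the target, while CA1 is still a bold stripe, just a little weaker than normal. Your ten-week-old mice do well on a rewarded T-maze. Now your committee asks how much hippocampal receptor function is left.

Test neurons individually and count how many have no NMDA current. Your bold stripe could contain about as many knockout cells as intact ones. Recombination happens in single cells, the dye responds nonlinearly, and the intact neurons probably mask the others and may manage the maze by themselves. We have only sparse evidence on how large that hidden share gets, which is why you measure yours.

Let a reporter guide your sampling, and use several ten-week-old mice plus floxed controls. Clamp near −77 millivolts, omit magnesium, add 15 micromolar glycine, and block GABA receptors. Once you see clear spontaneous events, add 20 micromolar NBQX. If slow events persist until you apply 50 micromolar D-AP5, the cell has synaptic NMDA receptors, as essentially every control cell should. If there were only fast events and NBQX silences them, score it negative.

Show your committee the negative fraction, the number of mice and an exact binomial interval, allowing for clustering by mouse. An average would blur the two kinds of cell together. Until then, tell them that task performance is preserved and that considerable mosaic deletion has not been excluded.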